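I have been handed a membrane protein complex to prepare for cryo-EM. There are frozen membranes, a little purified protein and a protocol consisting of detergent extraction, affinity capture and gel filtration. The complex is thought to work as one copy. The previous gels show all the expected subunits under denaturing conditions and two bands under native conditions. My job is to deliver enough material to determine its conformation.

That upper band could be two copies sticking together in detergent. I could reject those particles later, but I would waste protein and microscope time. Keeping them would leave me unsure whether the contact had changed their shape. I need to intervene as they leave the membrane.

I'll spend the purified stock on an additive screen, ramping from 20 to 95 °C at 1 °C per minute beside water and buffer controls. I want aggregation curves as well as melting curves, though neither proves that anything is monomeric. A hit may also work in purification below its screening concentration.

My first choice is 200 mM arginine, since it favors single copies of fungal SAM. Whether that carries over here is something I must test. It goes into solubilization, washing and elution, all cold and pH-checked, and stays out of gel filtration.

Blue-native PAGE against a parallel untreated preparation will settle the matter, provided I include the concentrated samples. I'll adopt the lowest dose that gives mostly monomers with every subunit still visible by SDS-PAGE.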